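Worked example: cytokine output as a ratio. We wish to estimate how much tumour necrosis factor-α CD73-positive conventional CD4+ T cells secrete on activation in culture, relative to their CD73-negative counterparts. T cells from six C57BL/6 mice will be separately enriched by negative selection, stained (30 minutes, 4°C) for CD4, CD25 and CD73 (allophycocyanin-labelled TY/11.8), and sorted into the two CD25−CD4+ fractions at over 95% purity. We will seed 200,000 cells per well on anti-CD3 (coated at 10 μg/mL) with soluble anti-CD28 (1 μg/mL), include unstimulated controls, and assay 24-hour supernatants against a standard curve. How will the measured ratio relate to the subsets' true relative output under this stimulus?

A ratio cancels errors that scale both samples equally, so the concern is anything that affects only one fraction. The clearest asymmetry is that only the CD73-positive cells enter culture carrying TY/11.8. Bound antibody could conceivably add costimulation or reduce adenosine production. To shift the ratio appreciably, however, it would have to compete with strong stimulation through CD3 and CD28. Costimulation through CD73 matters mainly when activation is weak, and here the antibody is a single coat, neither deliberately cross-linked nor replenished. Any enzyme inhibition should also matter little without added AMP, particularly over just 24 hours.

Sort impurity tends to pull the ratio towards one. As a rough illustration, a full 5% cross-contamination in both directions would turn a true threefold difference into 2.6-fold. This becomes serious only if the true difference is very large. Unequal expansion is a smaller concern, since equal numbers are seeded and little division occurs by 24 hours.

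The measured ratio should therefore approximate the subsets' true relative output under this stimulus, with perhaps slight compression towards one. It should be calculated for each mouse from concentrations within the standard curve, after subtracting each fraction's unstimulated background.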